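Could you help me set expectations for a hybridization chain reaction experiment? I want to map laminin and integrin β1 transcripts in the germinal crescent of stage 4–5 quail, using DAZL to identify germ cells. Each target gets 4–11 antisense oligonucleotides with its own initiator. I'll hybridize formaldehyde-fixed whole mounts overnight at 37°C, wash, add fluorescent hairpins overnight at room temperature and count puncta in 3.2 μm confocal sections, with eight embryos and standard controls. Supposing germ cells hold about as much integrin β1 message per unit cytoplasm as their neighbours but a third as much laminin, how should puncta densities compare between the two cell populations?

With only 4–11 oligonucleotides per target, individual puncta may be fairly dim, and the germinal crescent is yolky tissue. That makes me consider whether autofluorescent granules or hairpins that stick or polymerize without a probe could be counted as transcripts. Background shared by both populations would pull their ratio towards one, but it would have to be substantial to hide a threefold difference. As a rough illustration, false puncta at a tenth of the neighbours' true laminin density would move the ratio from 0.33 to only 0.39. Even background equal to their whole signal would leave it at about 0.67.

The hairpins are designed to stay closed until they meet an initiator, and unbound probe is washed out before you add them. Your standard controls also address this directly, since no-probe embryos given hairpins show both autofluorescence and probe-independent puncta, letting you set the counting threshold. I see no reason for background to change the expectation.

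Integrin β1 puncta should be about equally dense in DAZL-positive germ cells and their neighbours, while laminin puncta should be roughly a third as dense in the germ cells. Expect laminin to be reduced but still present. Express the counts per unit of cytoplasmic area or volume in your 3.2 μm sections, because germ cells are large and counts per cell would overstate their transcript concentration.

Differences in probe number affect how efficiently each target is detected, so raw laminin and integrin counts won't tell you which message is more abundant. For a given target, though, both populations see the same probes in the same specimen, and that efficiency cancels in the ratio. Calculate the germ cell to neighbour ratio within each embryo and treat the eight embryos as your replicates. The ratios should cluster near 1 for integrin β1 and near 0.33 for laminin.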